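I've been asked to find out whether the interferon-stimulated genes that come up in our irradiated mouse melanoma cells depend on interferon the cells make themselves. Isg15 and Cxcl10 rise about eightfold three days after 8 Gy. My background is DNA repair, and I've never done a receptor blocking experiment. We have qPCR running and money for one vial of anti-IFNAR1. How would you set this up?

I'd block IFNAR1 for the full three days and see whether induction disappears. Buy clone MAR1-5A3 in a low-endotoxin, azide-free format.

1. Seed 24-well plates so that unirradiated cells remain subconfluent at harvest.
2. Compare 0 and 8 Gy, each with anti-IFNAR1 or mouse IgG1 isotype control at 10 µg/ml. Borrow the isotype if necessary.
3. Add antibody immediately after irradiation. Avoid changing the medium, which removes secreted interferon.
4. Verify the block in separate wells by giving 100 U/ml mouse IFN-β for the last six hours, with or without antibody present since day zero. Pilot this first, titrating IFN-β to at least match radiation's induction. Antibody should hold Isg15 and Cxcl10 each near baseline, since residual signaling can keep a sensitive gene fully induced while another falls.
5. At 72 hours, measure Isg15, Cxcl10, Ifit1, Ifnb1 and two reference genes. Three independent experiments with duplicate 0.5 ml wells need about 100 µg of antibody, plus extra for the pilot.

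Compare each irradiated group with its own unirradiated control, because blockade often lowers baseline expression too.

If induction largely disappears, it depends on the cells' own type I interferon. If it persists while that same gene's response to added IFN-β is blocked, suspect direct activation through IRF3 or NF-κB. A partial drop is plausible, especially for Cxcl10, which responds to both.

If the block is incomplete for either gene, its persistence is inconclusive, so try 20 to 30 µg/ml. Borrowed ruxolitinib at 1 µM makes a useful cross-check, although it also inhibits signaling by other cytokines.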